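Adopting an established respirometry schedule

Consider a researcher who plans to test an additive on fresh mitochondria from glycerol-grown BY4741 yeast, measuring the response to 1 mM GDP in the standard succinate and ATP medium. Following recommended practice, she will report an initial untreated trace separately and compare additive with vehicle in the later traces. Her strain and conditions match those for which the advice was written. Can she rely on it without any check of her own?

She can rely on separating the first trace, but must confirm the plateau in each preparation. Under these conditions, respiration roughly doubles initially and rises only about a quarter in later traces. Pooling both kinds as controls can create apparent inhibition, even in a balanced sequence.

The weaker response can last hours, and her own controls show whether it has. She should space vehicle traces about 20 minutes apart until two in succession agree, interleave additive and vehicle, and run vehicle last. If that final response still matches, she should accept the comparison.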